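If you count yeast colonies for a living, you assume that a missing colony means a cell was dead before you sampled it. But mutants lacking the protective sugar trehalose can die in the saline used to dilute them, probably from osmotic shock. You end up counting your own handling.

Now take primary blood vessel cells given a plasmid. They often make very little of its protein, probably because they sense foreign DNA and turn on defences against it. In both examples, the procedure draws a response from the cells, and we blame the low number on something else.

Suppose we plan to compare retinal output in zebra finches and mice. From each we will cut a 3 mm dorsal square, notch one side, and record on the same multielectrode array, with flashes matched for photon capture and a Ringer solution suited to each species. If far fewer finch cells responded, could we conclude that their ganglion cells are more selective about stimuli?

Notice that we disturb live tissue immediately before testing it, and that identical handling need not draw identical reactions. Cutting is our dilution step, and the finch may be our sensitive strain. Mouse retina normally tolerates squares. In chick retina, corners tend to trigger spreading depression, a wave of depolarisation that suppresses responses across the piece. If finches do likewise, we would be calling suppressed cells selective. So no, we could not yet conclude that.

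Extending this to finches is a suspicion, and we should check it. Dissect in high-magnesium Ringer, and cut rounded pieces 2–3 mm across, with a sketch in place of the notch. Use only areas that have never folded, even at a cost in size. Watch for an advancing milky front, and compare species only once the rounded pieces give stable responses to repeated flashes.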